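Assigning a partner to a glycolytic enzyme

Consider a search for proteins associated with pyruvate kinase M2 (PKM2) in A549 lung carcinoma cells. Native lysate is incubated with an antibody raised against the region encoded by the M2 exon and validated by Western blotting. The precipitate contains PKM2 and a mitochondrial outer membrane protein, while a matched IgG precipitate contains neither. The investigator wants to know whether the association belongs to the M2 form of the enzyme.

A hasty report could credit PKM2 with a partner carried by PKM1. These splice isoforms differ by one exon, and even there share more than half their residues. An antibody that separates them after denaturation may capture both in lysate. Control IgG cannot expose this, because it lacks the binding site responsible.

The decisive control is a pulldown from cells without PKM2, probed for PKM1.

1. Compare the antibody's target region between isoforms, and obtain a selective PKM1 antibody for detection.
2. Prepare wild-type and PKM2-knockout lysates. The knockout must disrupt only the M2 exon, since deleting the whole gene also removes PKM1. Knockdown is less decisive because bait remains.
3. Precipitate both lysates identically with anti-PKM2 and IgG. Wild-type lysate alone cannot distinguish direct capture of PKM1 from mixed oligomers with PKM2.
4. Blot all inputs and precipitates for the partner, PKM2 and PKM1. Use duplicate membranes, because the isoforms migrate together. Include PKM1 even when the input looks blank, as precipitation can concentrate it into view.
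5. Compare PKM1 in the two inputs. Losing PKM2 can raise PKM1, so the knockout may overstate normal cross-capture.

When PKM1 and the partner remain in the knockout input but disappear from its precipitate, partner recovery depends on PKM2. When both persist above IgG, the antibody cross-reacts and PKM1 may also associate with the partner. Association with PKM2 remains possible, and the isoform should be reported as unresolved.

To resolve it, use a different antibody validated by knockout precipitation, or capture each tagged isoform separately at comparable expression. A reciprocal pulldown of the partner, blotted for both isoforms, adds a further check.

Evidence for this failure is narrow and qualitative, and its frequency is unknown, so test the antibody in your own lysate. The procedure neither measures each isoform's share of the wild-type signal nor demonstrates direct binding.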